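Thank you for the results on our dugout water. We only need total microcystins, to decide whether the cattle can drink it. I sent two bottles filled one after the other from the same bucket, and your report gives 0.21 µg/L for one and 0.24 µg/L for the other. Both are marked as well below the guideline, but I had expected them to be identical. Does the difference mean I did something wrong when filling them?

No, you did nothing wrong. Results of 0.21 and 0.24 µg/L agree well, and at such low levels even testing the same bottle twice can give that much difference. As far as microcystins go, the water you sampled is fine for your cattle.

Levels can change within days, so through the warm season:

- Check the dugout regularly, especially the downwind edge, where algae collect.
- If you see scum or water like pea soup or spilled paint, move cattle and dogs to other water and retest. One bottle from where they drink is enough, and wear gloves to fill it.
- Call your vet immediately if animals become weak, stagger or die suddenly, since blooms can also make toxins this test doesn't cover.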